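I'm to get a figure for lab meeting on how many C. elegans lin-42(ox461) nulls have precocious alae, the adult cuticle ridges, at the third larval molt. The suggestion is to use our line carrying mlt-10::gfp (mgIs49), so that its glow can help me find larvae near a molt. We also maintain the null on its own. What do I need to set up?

The choice of strain matters most. Nearly every plain ox461 larva makes early alae, whereas mgIs49 brings that down to roughly a quarter, so the convenient line would badly understate the defect. Swapping to scm::gfp (wIs51) would be worse, as it leaves almost none in this null.

I can stage by vulval invagination and see ridges by differential interference contrast, so I don't need the glow. I'll grow the unmarked null, well fed and uncrowded at 20°C, and grade at least 20 larvae for absent, partial or complete alae.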